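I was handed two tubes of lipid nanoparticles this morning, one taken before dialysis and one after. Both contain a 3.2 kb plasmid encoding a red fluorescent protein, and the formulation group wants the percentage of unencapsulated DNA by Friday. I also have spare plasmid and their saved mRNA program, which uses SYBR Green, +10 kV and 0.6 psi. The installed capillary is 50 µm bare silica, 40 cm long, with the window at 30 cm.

What catches my eye is that the program was written for mRNA and these tubes hold DNA. It resolves free mRNA, but free plasmid would land on top of the particles, which also stain. I could end up counting particles as free DNA, or declaring perfect encapsulation because nothing separate appeared. I need to shut down electroosmotic flow and reverse the voltage, so that the plasmid comes out first.

I will replace the NaOH rinse with one minute of dynamic neutral coating solution, then load 25 mM Tris, pH 8.0, with SYBR Green at 1:10,000. Each intact sample gets 10% by volume of 1:100 dye and a 10-second injection at 1 psi. I will run at −10 kV, keeping 0.6 psi forward, with excitation at 488 nm and detection at 520 nm. I expect free DNA around 2–3 minutes and particles around 4–7.5. If they crowd together, I will adjust voltage relative to pressure.

Next I must establish what the first peak is. Plasmid spiked into the intact sample should enlarge it proportionally. I will also give separate aliquots ten minutes at room temperature in 10–50% propanol before staining, which should move signal into that peak. The level where release plateaus will give my total. I am avoiding Triton because its micelles might disturb the DNA or the stain.

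I cannot simply take the first peak's share of the area, since packaged DNA is dimmer and the free fraction would look too high. I will prepare plasmid standards matching the intact and disrupted matrices, undo the dilutions, and work out 100 × free concentration / total concentration for each tube.

This approach has little validation behind it, so I will check recovery, linearity and the detection limit, especially for the lower reading. My report will also say that the early peak could include DNA–lipid complexes outside the particles.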